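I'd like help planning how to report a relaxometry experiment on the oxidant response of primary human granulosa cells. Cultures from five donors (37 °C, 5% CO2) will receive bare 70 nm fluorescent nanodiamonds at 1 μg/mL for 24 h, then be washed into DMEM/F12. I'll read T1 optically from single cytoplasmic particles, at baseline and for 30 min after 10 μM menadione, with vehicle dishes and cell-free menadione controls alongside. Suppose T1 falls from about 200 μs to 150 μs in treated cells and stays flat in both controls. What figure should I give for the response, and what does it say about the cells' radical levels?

A granulosa cell first spends a day taking up diamond particles. This could stress it, but would undermine the result only if it substantially changed the response to menadione. Bare nanodiamonds are chemically inert and generally well tolerated, and 1 μg/mL is a low dose, so that is unlikely. Vehicle cells carry the same load.

The cell is then washed and illuminated on the microscope. Light or drifting temperature and pH could alter its state, but the flat vehicle trace argues against an appreciable effect. Within minutes of addition, menadione enters and begins redox cycling, generating semiquinone and superoxide while T1 is being read. The flat cell-free control shows that the change requires cells.

The response can be reported as a 25% fall in T1, from 200 to 150 μs. Because magnetic noise adds to the relaxation rate, also give the rise in 1/T1 from 5.0 to 6.7 per millisecond, an increase of about 1.7 per millisecond or 33%, calculated per particle and summarised by donor. This supports a menadione-induced rise in radicals within tens of nanometres of the sensors. It does not mean 25% or 33% more radicals, because the baseline rate includes the diamond's own relaxation, and it identifies neither the species nor a whole-cell concentration.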